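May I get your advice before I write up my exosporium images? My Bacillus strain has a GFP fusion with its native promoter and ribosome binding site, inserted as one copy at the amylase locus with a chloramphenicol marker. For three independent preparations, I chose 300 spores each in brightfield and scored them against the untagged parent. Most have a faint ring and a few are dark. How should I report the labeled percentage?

A hasty verdict would blame your dark spores on the vector and send you back to cloning. That concern arises with replicating plasmids, which can leave many spores unlabeled despite nearly complete marker retention. Your fusion is already a single chromosomal copy, and you counted spores directly. Faint rings with a small dark minority are what that design usually gives. Go ahead and calculate p = fluorescent spores / 300 for each preparation, with standard error sqrt(p(1 − p)/300). Report all three values and their mean, and describe the ring pattern separately.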